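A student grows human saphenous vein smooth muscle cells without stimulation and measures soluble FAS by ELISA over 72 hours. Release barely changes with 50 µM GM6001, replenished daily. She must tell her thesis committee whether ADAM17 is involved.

**What should she do?** She should deplete ADAM17 stably with two independent shRNAs, confirm depletion throughout collection, and calculate 1 − (knockdown ÷ non-targeting control) from soluble FAS per cell. Reduction with both indicates dependence.

**Why is the drug insufficient?** Even high, daily doses can spare ADAM17-dependent constitutive shedding over days. Evidence for this is limited, but knockdown checks it directly.

**What would support her conclusion?** She should overexpress TIMP-1, TIMP-2 and TIMP-3 separately. Inhibition by TIMP-3 alone, without apoptosis, fits ADAM17.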